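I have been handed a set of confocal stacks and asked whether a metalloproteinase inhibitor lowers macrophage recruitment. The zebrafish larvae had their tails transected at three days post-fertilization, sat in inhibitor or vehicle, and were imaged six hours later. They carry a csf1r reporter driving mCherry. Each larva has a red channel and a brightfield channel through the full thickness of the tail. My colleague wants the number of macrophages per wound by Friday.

These images arise because a promoter drives a fluorescent protein in whichever cells use it, and some of those cells migrate to the cut. A count of red cells is a macrophage count to the extent that the label is confined to macrophages, so I should think about the line first.

I would be concerned with mpeg1:mCherry (gl23). That line also labels some neutrophils, which are plentiful at six hours, and a red count can come out roughly a third too high. There I would need mpx:GFP in the same fish, and I would score cells filled with both colors as neutrophils.

These fish carry a csf1r reporter, though, which does not show that overlap with mpx:GFP. It is the very reporter I would use to confirm an mpeg1 result. I have no reason to ask for another cross, and counting red leukocytes is appropriate. As always with csf1r, I will leave out pigment cells.

1. I will code the filenames so that I cannot tell which larvae received the inhibitor.
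2. I will check that acquisition settings match, then choose one red threshold for both groups.
3. I will draw the same region in every tail, from the end of the caudal vascular loop to the cut edge.
4. I will exclude the flat, superficial pigment cells, using their position and the brightfield image as guides.
5. I will step through the slices, separate touching cells, and mark each remaining red cell once.
6. I will record one total per larva, decode the files, and report the difference between groups with a confidence interval.

The existing stacks contain what I need. I can start counting this afternoon and label the result as macrophages per wound.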